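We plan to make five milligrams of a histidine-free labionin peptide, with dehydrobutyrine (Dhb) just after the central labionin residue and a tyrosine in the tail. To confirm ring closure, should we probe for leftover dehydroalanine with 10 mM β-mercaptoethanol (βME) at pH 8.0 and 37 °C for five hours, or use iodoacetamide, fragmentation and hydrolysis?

Hydrolysis destroys sample, but with five milligrams you can spare some. What matters more is that the thiol test needs a second double bond to stay silent while held inside a ring. Rings can bend a reacting group toward the shape of its product, so a crowded site may be unexpectedly fast. If your Dhb responds, you will count correctly closed peptide as unfinished.

Labionin formation can strongly activate Dhb in this position despite the neighbouring quaternary carbon, probably through such distortion. The evidence covers one scaffold, but start by expecting about 70% adduct or more, under conditions that leave linear Dhb untouched.

Take the second route. Look for no iodoacetamide adduct (+57.02 Da) and suppressed fragmentation within the ring. Then hydrolyse, derivatise and use LC-MS to distinguish labionin from lanthionine plus dehydroalanine. If those tests pass, accept the peptide as cyclized even if it takes up one βME.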